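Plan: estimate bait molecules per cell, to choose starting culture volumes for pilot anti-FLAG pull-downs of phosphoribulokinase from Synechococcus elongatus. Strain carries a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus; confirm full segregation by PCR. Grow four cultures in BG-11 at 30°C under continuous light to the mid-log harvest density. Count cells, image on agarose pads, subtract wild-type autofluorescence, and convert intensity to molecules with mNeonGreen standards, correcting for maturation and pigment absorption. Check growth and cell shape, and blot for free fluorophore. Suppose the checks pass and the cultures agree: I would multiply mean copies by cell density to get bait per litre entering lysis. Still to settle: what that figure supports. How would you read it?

How accurate we need to be depends on the decision, and here we are choosing culture volumes for a pilot. An error of roughly twofold would probably be tolerable, so we are looking for something that could shift the estimate much further.

Synechococcus carries several chromosome copies, and a mixture of tagged and untagged alleles could make expression unstable, but confirmed segregation deals with that. Photosynthetic pigments both add background and absorb light, and we have a correction for each, as well as one for immature fluorophore. Cleaved mNeonGreen would make us count signal that is no longer attached to the enzyme, but the blot addresses that possibility.

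Then we consider the enzyme itself. Phosphoribulokinase joins an inhibited complex with CP12 and GAPDH, particularly in darkness, so its distribution could change while cells sit on a pad. That matters for localization and for which partners we recover, but moving molecules around should barely alter whole-cell fluorescence. Oligomerization does not upset the count either, because each subunit carries one tag. Circadian and cell-size variation could broaden the distribution, yet the mean is the right quantity for a total, and we are measuring four agreeing cultures under the harvest conditions.

Finally, we check what the multiplication claims. Copies per cell times cells per litre gives tagged subunits per litre entering lysis. Breakage, solubility and FLAG capture will determine how much reaches the beads, and normal growth does not prove that every interaction survives tagging. However, the figure makes no claim about those things, and recovery is what the pilot will reveal.

I am fairly confident that none of these risks undermines the intended use. We should go ahead as planned, reading the figure as an approximate bait input under these growth conditions and using it to choose the starting volumes.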